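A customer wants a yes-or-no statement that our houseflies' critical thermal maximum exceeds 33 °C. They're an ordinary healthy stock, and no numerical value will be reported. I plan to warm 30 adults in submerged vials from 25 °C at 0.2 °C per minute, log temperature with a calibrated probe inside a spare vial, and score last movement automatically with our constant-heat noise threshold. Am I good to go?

Best answer: Most people would query the bath's temperature display, but your calibrated probe makes that irrelevant.

You are also reusing a detection cutoff under new conditions, which can change the direction of its error. Settings that score static knockdown early can read high on a ramp, probably because bubbles or flicker get counted as movement once the fly is comatose.

That may well happen in your run. To produce a false yes, though, it would have to prolong the record of a fly that had really collapsed at or below 33 °C. Healthy houseflies are fully active at that temperature and don't enter heat coma until far above it. Any late detection will only raise a value that already passes, and you aren't reporting the value. Run it as planned and give the customer the verdict.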